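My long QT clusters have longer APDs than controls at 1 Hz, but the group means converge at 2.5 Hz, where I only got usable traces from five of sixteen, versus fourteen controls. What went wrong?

Most likely, your long QT clusters couldn't follow 2.5 Hz, and the five that did were those with the shortest action potentials. The cycle length is only 400 ms, so a cluster whose APD approaches that is still refractory when the next stimulus arrives. Losing those clusters pulls the mean towards the controls, so the convergence doesn't show that the phenotype disappears.

There are three explanations to separate:

1. Selection through loss of capture is the likeliest. Compare the 1 Hz APDs of the five survivors with those of the eleven failures. If the survivors were already close to the controls, that largely explains it. Look in the rejected traces for 2:1 block or alternans too.

2. Some convergence may be real. APD differences often shrink at fast rates, particularly with IKr or late sodium current defects, although less so with IKs defects. Plot each cluster at both rates. If the five started long and shortened more than the controls, that supports real rate dependence.

3. The stimulus or recording may have failed. Threshold rises at fast rates, and running 2.5 Hz last confounds rate with rundown. Suspect this if stimuli failed after full repolarisation, or if APD didn't recover on returning to 1 Hz.

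Next time, step through 1, 1.25, 1.5, 2 and 2.5 Hz, allowing 30 to 60 seconds at each, and finish with a repeat at 1 Hz. Gradual steps let APD shorten and often preserve capture. Use about 1.5 to 2 times threshold, rechecked at the faster rates, and keep the bath at 36 to 37 °C. Save the stimulus markers, because 2:1 capture can look like a perfectly good trace.

Compare APDs at rates that nearly all clusters follow, and record the fastest rate with 1:1 capture as a separate endpoint. For the present data, keep 1 Hz as your main comparison and report the numbers captured at 2.5 Hz, since that failure may itself be part of the phenotype.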